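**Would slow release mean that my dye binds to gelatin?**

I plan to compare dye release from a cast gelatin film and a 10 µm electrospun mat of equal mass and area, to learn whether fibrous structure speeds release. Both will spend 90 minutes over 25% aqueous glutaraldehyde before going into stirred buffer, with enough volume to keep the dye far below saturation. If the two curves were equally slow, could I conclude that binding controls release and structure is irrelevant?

**Best answer**

A saturated bath would flatten any difference, but your buffer volume excludes that.

I'd still hesitate, because both samples go through a step that could erase the very contrast being tested. When fine and bulk forms of a material are softened, the fine form tends to coalesce into the bulk one. The humidity over your crosslinker can do this to gelatin fibers. You might be comparing two films, and would then wrongly dismiss structure.

You need a mat that is demonstrably still fibrous. Spin the gelatin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers and crosslink the stack for the same 90 minutes. The backing becomes a film, seemingly by absorbing the water, while the gelatin fibers stay separate and keep their width. Confirm that by measuring about 100 fibers before and after treatment, with a bare mat for comparison.

Clamp the stack dry and let the PVP dissolve in the release buffer, sampling from first contact so that no dye goes uncounted. PVP can bind dyes, so give the cast film an equal backing. Only then would matching curves count against a role for structure.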